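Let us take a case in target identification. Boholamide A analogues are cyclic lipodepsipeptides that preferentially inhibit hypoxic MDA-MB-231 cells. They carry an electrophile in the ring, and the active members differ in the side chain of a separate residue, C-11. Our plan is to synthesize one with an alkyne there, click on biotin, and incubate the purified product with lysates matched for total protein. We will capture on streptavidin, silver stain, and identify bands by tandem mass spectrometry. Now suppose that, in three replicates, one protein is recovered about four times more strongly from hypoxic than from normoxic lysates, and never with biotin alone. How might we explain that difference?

A pull-down band reflects both how much protein is present and what fraction reacts with your probe. Matching total protein does not match individual proteins, and hypoxia can readily raise one about fourfold. Alternatively, the amount could be unchanged while its reactive site, probably a cysteine, is more available through reduction, a conformational change or loss of a partner. Lower glutathione could also spare the probe, but that should strengthen many bands. Since lysates handled in air soon reoxygenate, a fragile redox difference is less likely to survive than a difference in abundance.

I would also consider indiscriminate capture. Biotin alone argues against bead binding and endogenous biotinylation, but it lacks both the electrophile and the lipophilic ring. An abundant, hypoxia-induced protein with an exposed thiol could give this result without mediating growth inhibition.

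The likeliest explanation is that hypoxic cells contain more of a protein that binds your probe. Immunoblot the inputs alongside the eluates: a fourfold rise in both supports abundance, whereas equal inputs point to altered reactivity or accessibility. Then compete with unlabelled active compound and an inactive analogue that retains the electrophile. Selective competition would justify testing by knockdown whether this candidate explains the hypoxic selectivity.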